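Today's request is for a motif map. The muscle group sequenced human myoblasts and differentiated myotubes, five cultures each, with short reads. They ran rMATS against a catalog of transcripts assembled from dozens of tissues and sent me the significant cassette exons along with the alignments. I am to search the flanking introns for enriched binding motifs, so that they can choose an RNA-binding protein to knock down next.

My map assumes that these cells really include and skip each listed exon. That needs checking first. rMATS takes event templates from the catalog, so isoforms from other tissues can lengthen the list considerably, with both real events and absent structures. The absent ones probably borrow changing reads from expressed neighbors. Their introns could dilute a muscle motif or suggest the wrong protein. Taking only the smallest P values won't settle it, because the test never asks whether both paths exist.

Here is my order of work.

1. I'll build a second annotation from isoforms supported in either myoblasts or myotubes, pruning gently to avoid losing real events. I'll rerun on the same alignments, since remapping would change a second thing.

2. I'll match events by coordinates, allowing swapped path labels, and flag those significant only with the full catalog. Flagged exons stay if they pass the next step.

3. This step matters most. For every call, I'll look for each whole path in long reads or independent muscle transcript evidence. Failing that, I'll require split reads on the upstream inclusion junction, the downstream inclusion junction and the skipping junction, each counted separately from the alignments. I'll pool both stages, or I would reject exons that switch on completely during differentiation.

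4. For each annotation, I'll divide unsupported calls by all significant calls, repeating at minimums of, say, 1, 3 and 10 reads per junction. I expect a larger share with the full catalog, but only these data can tell me how large.

5. I'll run the motif search on supported exons, with unchanged exons passing the same checks as background, and see whether the leading motif survives each minimum.

These checks are not a validated filter. Before anyone orders knockdown reagents, I'll ask for RT-PCR on several exons that carry the winning motif.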